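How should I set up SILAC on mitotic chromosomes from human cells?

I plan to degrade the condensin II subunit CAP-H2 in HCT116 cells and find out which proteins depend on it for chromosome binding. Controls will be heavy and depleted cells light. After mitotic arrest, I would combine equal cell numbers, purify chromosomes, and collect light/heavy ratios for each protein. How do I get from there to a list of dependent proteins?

Best answer: Look at the core histone ratios first, with software normalization switched off. In chicken DT40 cells depleted of SMC2, combining cells before purification makes nearly half the histones seem to vanish, although histone content per DNA is preserved. Dividing by H4 does not by itself make those data interpretable. The evidence is limited, and whether this happens in human cells is not established, so let your own sample tell you.

Should the histones move as a group, repeat the comparison this way:

1. Use a depletion time that leaves at least 80% of cells mitotic.
2. Purify heavy and light chromosomes separately under identical conditions.
3. Assay DNA with PicoGreen, combine equal amounts, and process them together.
4. Verify that the histones now match. Otherwise, recheck the assay and consider a real change before relying on H4.
5. Divide each depleted/control ratio by the H4 ratio.

List small changes only if they recur in independent preparations. Keep your present design if the raw histones balance, and switch to equal DNA if they shift together.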